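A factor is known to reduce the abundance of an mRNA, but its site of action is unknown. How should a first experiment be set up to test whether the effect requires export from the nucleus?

I would block export conditionally and ask whether the factor still lowers the mRNA. In budding yeast, use mex67-5, which stops bulk mRNA export within minutes at 37°C. Compare it with an isogenic wild type, each with and without the factor, at both 25°C and 37°C, using three independent cultures.

The nuclear exosome can degrade retained mRNA, leaving too little to see further repression. This may not hold everywhere, so pilot the block without the factor. If the target becomes scarce, use mex67-5 rrp6Δ, which lacks a nuclear exosome nuclease, with both single mutants as controls. Check that the deletion restores the target, and harvest while it is still ample, since prolonged heat can lower it in rrp6Δ too.

Order matters, because the block also traps the factor's own mRNA. Make the factor first, then block export, then switch on the target from a separately inducible promoter, so that you measure transcripts made during the block. For example, grow in 2% raffinose to OD600 0.4 and induce a GAL1-driven factor with 2% galactose for one to two hours. Shift by adding an equal volume of 49°C medium and moving to a 37°C water bath. After ten minutes, induce the target, then collect at 0, 15 and 30 minutes. Check beforehand that the factor still represses this reporter. If it needs the native promoter, use a short 4-thiouracil pulse to isolate new RNA instead.

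Measure the mature target by RT-qPCR or Northern blot against a stable RNA such as SCR1. Compare the ratio with and without the factor within each condition, since heat and the block both alter mRNA levels. Confirm the factor by Western blot and nuclear retention by FISH, ideally for the target itself, since some transcripts escape the block.

If repression persists while the target is retained, export is probably unnecessary, and transcription or nuclear decay is next to test. If it disappears only under the block, that supports a requirement for export, although it does not prove cytoplasmic action. The result is uninformative if the no-factor control is near the detection limit.

Confirm a positive result with a second mutant, such as rat8-2 in DBP5. If heat disturbs the target, use Mex67 anchor-away, which probably carries the same risk of nuclear decay. In mammalian cells, rapid degron depletion of NXF1 is the equivalent.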